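Established, sucrose-grown *Streptococcus mutans* biofilms can become resistant to sonication within four hours of exposure to caffeine or xylitol. A routine that reduces untreated biofilms to single cells and pairs then leaves large aggregates in treated ones. Each clump plates as one colony, so poor dispersal could be mistaken for killing.

The toughening is a regulated bacterial response that requires *irvA* and a cleavable IrvR regulator. The likely explanation is that extra GbpC, a surface lectin, binds cells to existing matrix glucans, although the same pathway might instead add new matrix material.

The effect holds in static and drip flow biofilms of a UA159 derivative that overexpresses *irvR*. It shouldn't be assumed for other strains and species, or for growth without sucrose. The principle is general, however: a treatment can change cohesion, so dispersing the controls does not prove that treated samples disperse. Whenever your readout needs single cells, check once by default.

Run about three treated and three untreated biofilms through your usual routine. Examine the suspensions for clumps and the growth surfaces for residue under a microscope.

If one group disperses poorly, the first thing to try is extending sonication stepwise, imaging and plating all groups at each step, since extra sonication can damage cells. A workable recipe for single-cell fluorescence imaging of stressed *S. mutans* is 12 cycles of 10 seconds on and 10 seconds off, at 100% amplitude in an ice-cold cup horn, with the biofilm on a 5 mm hydroxyapatite disk in 750 µl of phosphate-buffered saline. Its effects on recovery, viability and fluorescence aren't established, so treat it as a starting point for your instrument.

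Calibrating on untreated biofilms is right when resistance to dispersal is itself the measurement. In that case, give every group a fixed routine that disperses the controls, such as four of those cycles, and compare the surviving aggregates. Readouts on intact biofilms, such as confocal imaging or rheometry, need no recalibration.

For single-cell work, keep your usual routine if clumps and residue are similarly scarce in all groups. Otherwise, give every group the shortest routine that disperses the most resistant one without lowering viability. If no routine does that, choose a readout that does not need single cells.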